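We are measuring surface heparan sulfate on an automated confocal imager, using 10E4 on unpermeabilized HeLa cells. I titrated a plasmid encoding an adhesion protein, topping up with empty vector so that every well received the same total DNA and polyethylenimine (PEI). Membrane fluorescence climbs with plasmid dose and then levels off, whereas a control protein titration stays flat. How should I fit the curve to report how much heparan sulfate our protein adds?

Fitting it now could count heparan sulfate that was spared as heparan sulfate that was added. PEI promotes proteoglycan internalization, so your zero point may be depleted. More protein could give more protection, leveling off near the normal amount. Constant PEI and a flat control curve cannot exclude this.

Plate both titrations again with PEI and with Lipofectamine, and reserve untreated wells. Stain and image them together at fixed settings. Use the lipid series as your main curve only if its empty-vector wells match the untreated ones. Failing that, move to an inducible stable line.

Measure surface protein with a probe that does not bind heparan sulfate. At comparable expression, calculate R as test over empty vector from background-subtracted median membrane intensities. Estimate log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections.

Curves that both climb above untreated cells support a real gain. A flat lipid curve with a PEI curve approaching untreated levels suggests PEI-dependent protection. Evidence for that behavior comes from a different cell line, so let this plate decide.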